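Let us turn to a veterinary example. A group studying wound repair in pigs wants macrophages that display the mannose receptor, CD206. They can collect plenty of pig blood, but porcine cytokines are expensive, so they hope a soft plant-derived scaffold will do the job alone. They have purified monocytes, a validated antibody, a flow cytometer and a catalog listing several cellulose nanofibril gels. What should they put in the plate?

Most people would pick whichever gel is labeled anionic, assuming that one negative charge is as good as another. That usually buys carboxylate. With human monocytes, the particular group matters greatly, even at similar stiffness. You can expect about four cells in five to become positive on phosphate, two in five on carboxylate, and a quarter on sulfate. Nobody has settled why.

So make phosphate your first candidate. The evidence comes from a few human donors and one phosphorylated material, which means you must test whether it carries over to pigs.

Start with 0.5% phosphorylated wood nanofibrils at around 0.84 millimoles of phosphate per gram. Autoclave them for 15 minutes at 121°C. Now, you need to get salts and cells in while hardly diluting the gel. Take a positive-displacement pipette and work one volume of tenfold PBS into nineteen of gel. Then work one volume of dense cell suspension into twenty of that. You finish at about 0.45% solids. Try several seeding densities the first time.

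Put 40 to 50 microliters in each well of a 96-well plate and top up to 200. The human recipe uses serum-free MammoCult with 10% proliferation supplement, glutamine, antimicrobials and heparin at 4 micrograms per milliliter. Add 100 microliters on day three, and read on day six.

For every animal, run unstimulated cells and a small control given M-CSF and IL-4 that are active in pigs. If you include carboxylated gel, match its storage modulus at 37°C, because equal concentrations will not give equal stiffness. Record both percentage positive and brightness. Count dead cells directly as well, since ATP may fall without more cells dying.

And be careful what you call the product. Human cells grown this way lack CD163 and secrete extra IL-1β, so check both before treating yours as conventional M2a macrophages.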